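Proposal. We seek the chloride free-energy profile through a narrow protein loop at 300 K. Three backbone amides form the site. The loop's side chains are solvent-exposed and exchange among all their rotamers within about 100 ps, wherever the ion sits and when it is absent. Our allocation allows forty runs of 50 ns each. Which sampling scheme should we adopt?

Review. Coordination by backbone groups invites comparison with CLC-ec1, where an outward-facing phenylalanine can hide a stable ion configuration unless its rotamers are mapped separately and its torsion is profiled at each occupancy. Such errors arise when a coupled motion is too slow for a run to sample its states in their proper proportions.

Here, exchange within 100 ps gives hundreds of transitions per run, with or without chloride, so each window averages over the rotamers unaided. I recommend conventional umbrella sampling on the ion's position alone. Space the forty windows 0.5 Å apart at 20 kcal/mol/Å², leave the side chains free, and obtain a single profile by WHAM.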